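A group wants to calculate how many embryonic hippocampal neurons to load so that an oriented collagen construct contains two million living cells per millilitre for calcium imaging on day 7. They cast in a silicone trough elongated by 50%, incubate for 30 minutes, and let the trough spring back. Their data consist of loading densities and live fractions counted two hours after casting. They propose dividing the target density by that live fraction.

The trough springs back after the collagen has gelled, which makes the two-hour fraction the wrong divisor.

Let N be the loading density, v the early live fraction, and s the share of those living cells that last until imaging. Neurons do not divide, so, ignoring changes in gel volume, the final density is D = Nvs. Hence N = D/(vs). The proposal assumes that s equals one.

Now consider what determines s. Recoil from length 1.5 to length 1 shortens the contents by a third. In a fluid, short fibrils can apparently turn to accommodate this. A connected network buckles and probably passes stress to the cells, although that mechanism is unproven. Even rounded neurons can then mostly die by day 3, so s collapses while v stays high. Loading extra cells would largely add dead ones.

The useful variable is therefore release time. Free the trough when fibrils first appear, after about five minutes at room temperature, and then gel for 30 minutes at 37 °C. The identical shortening now gives alignment with lasting survival. Count living cells on day 7, alongside unstretched controls, to obtain vs directly, and only then solve for N.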